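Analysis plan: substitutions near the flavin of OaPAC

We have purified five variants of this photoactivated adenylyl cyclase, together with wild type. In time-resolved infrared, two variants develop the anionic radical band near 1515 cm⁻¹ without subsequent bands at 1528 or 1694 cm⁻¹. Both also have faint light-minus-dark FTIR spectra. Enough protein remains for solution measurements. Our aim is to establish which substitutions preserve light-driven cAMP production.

All five variants will be classified by turnover under continuous light, since even the two apparently stalled proteins could approach wild-type efficiency. Their FTIR will not count as confirmation of inactivity. Pulsed measurements can miss a low yield that builds substantial occupancy when the lit state lasts seconds, and difference FTIR subtracts away any protein that is already lit-like in darkness.

1. We will record visible absorption after dark adaptation and during sustained blue illumination. A flavin red shift of even a few nanometers will flag possible activity, but its absence will exclude no sample.

2. We will assay every protein under the same continuous illumination, coupling pyrophosphate release to NADH oxidation and reading absorbance at 340 nm. This is the primary measurement and has first claim on the remaining material.

3. We will compare absolute dark rates, per unit of enzyme, with wild type. An elevated rate will suggest a pre-activated population. Fold activation will always be accompanied by both underlying rates, because a high baseline shrinks it even when lit turnover is good.

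4. We will vary ATP and fit initial rates to v = kcat[E][S]/(KM + [S]), where [E] is enzyme concentration and [S] is ATP concentration. We will report kcat, KM and kcat/KM, since a lower KM can offset slower turnover.

5. We will verify the rates with quenched reactions, adding coupling reagents only after illumination.

Interim reports will state: "We detected no light state by transient infrared and little light-induced backbone change. Activity under sustained light is undetermined, as inefficient activation or dark pre-activation remains possible."

The evidence behind this precaution is narrow, and both explanations are unquantified proposals. We therefore make no prediction about how many variants will be active, and will check the red shift against our own kinetics.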